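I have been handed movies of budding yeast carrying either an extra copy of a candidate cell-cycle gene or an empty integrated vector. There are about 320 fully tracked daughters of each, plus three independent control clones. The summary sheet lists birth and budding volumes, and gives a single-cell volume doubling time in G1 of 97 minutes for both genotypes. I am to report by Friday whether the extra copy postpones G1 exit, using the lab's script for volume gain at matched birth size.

A rushed volume result could miss a delay, or invent an early exit, if the engineered strain grew more slowly. Daughters born alike keep much the same G1 length over doubling times of 86–124 minutes, so slower ones accumulate less. In that event I would need to go back and score minutes.

But both of my genotypes double their volume in 97 minutes, measured in G1 itself. Log gain equals growth rate times duration, and the rate is ln 2/97 for both. Gain and time therefore carry the same information, and I can use the script as it stands.

I will bin the shared range of birth volumes, take the median ln(V_bud/V_birth) for each genotype in each bin, and average the differences, extra copy minus vector. The binning still matters because small newborns naturally wait longer. Running the control clones against one another will show me the noise. If the extra copy raises gain well beyond that, I will report that it postpones G1 exit, as judged by budding.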